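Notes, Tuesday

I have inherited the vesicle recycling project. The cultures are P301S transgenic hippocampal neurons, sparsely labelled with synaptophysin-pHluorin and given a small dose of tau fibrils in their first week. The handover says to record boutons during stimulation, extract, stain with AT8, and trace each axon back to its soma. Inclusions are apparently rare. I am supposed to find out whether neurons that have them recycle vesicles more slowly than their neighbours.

What would a negative neighbour actually tell me? Only that no detectable AT8 signal survived detergent. Seeding might have produced diffuse and punctate staining across much of the dish, and I would wash it away. With a fraction f of my controls equally impaired, I would recover just (1 − f) of the real slowing.

I shouldn't assume that either. The evidence is sparse, labs get different results, and the functional link is a correlation with network activity, which may not extend to boutons.

So my first job is a pilot of seeded against unseeded P301S neurons: detergent-free 4% paraformaldehyde, then permeabilisation, then AT8 and a neuronal marker. If hardly any cells are negative, I'll cut the dose or the incubation. If that fails, I'll rely on unseeded cultures and give up claiming cell autonomy.

For recordings I need four arms, mutant and wild-type, each with and without fibrils.

Should AT8 be bright in both pilot conditions, I'll make a blind yes-or-no inclusion call with MC1, pFTAA or extraction and forget an early class. Should it separate them, my recorded coverslips stay unextracted, and sisters get extracted to confirm insolubility.

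I'll keep microscope settings constant, with one exposure for faint processes and a lower one for inclusions. On the unextracted AT8 route, unseeded P301S cells stained alongside will set my cutoffs for somatic signal, neuritic signal and puncta density. I'll start at their 95th to 99th percentiles, though these aren't validated.

With traces hidden, I'll label dense somatic aggregates as inclusions, other above-baseline signal as early pathology, and cells at baseline everywhere traceable as apparently unaffected. A clean soma won't do if the recorded axon is speckled. I'll plot kinetics against AT8 burden as well.

On either route I'll compare within coverslips, shift the cutoffs, and check negative neighbours against unseeded P301S neurons. Slow neighbours could mean pathology I missed or a network effect.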